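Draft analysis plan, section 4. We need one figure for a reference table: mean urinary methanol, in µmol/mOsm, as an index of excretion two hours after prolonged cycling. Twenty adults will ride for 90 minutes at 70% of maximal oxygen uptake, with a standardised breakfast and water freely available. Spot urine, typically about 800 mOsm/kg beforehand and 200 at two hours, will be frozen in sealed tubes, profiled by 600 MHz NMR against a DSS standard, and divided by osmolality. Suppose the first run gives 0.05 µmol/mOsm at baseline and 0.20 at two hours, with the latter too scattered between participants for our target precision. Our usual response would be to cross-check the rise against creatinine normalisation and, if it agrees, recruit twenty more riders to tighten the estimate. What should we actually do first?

Before treating the scatter as a sample size problem, I want to see what changed. Multiplying 0.05 µmol/mOsm by 800 mOsm/kg gives 40 µmol/kg at baseline, and 0.20 by 200 also gives 40. These are only typical values, but they suggest that methanol concentration stayed level and the whole fourfold rise came from the denominator.

Could the measurement be responsible? Methanol is volatile, but the tubes are sealed and frozen. Its singlet should be measurable at roughly 40 µM on this instrument, and a calibration error would scale both time points alike. Constant contamination could give a flat concentration, but nothing points to it, and physiology offers a simpler explanation. Breakfast can supply methanol, though it is standardised.

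Dividing by osmolality corrects for dilution when a solute becomes more concentrated as the kidney reabsorbs water. Methanol is small, uncharged and readily crosses membranes, so its urinary concentration tends to follow that of body water regardless of how concentrated the urine is. Dividing it by osmolality then largely measures how dilute each rider's urine has become. With water freely available, that could easily explain the scatter too.

Would creatinine catch this? It is diluted by the same water, so I would expect a similar rise, and the agreement would be falsely reassuring. Twenty more riders would then sharpen a number governed largely by drinking. The amount of methanol excreted per hour may really increase with urine flow, but that would not show an effect of cycling on methanol production, and spot samples do not measure that rate directly.

I'm confident the normalisation is unsuitable, though the flat concentration still needs confirming in individuals. I would hold recruitment, skip the creatinine check, and first plot each rider's unnormalised methanol against osmolality at both times, using the existing data. If concentration is roughly independent of dilution, the table should give it in µmol/L, labelled as a concentration, and any true excretion figure will need timed urine collections.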